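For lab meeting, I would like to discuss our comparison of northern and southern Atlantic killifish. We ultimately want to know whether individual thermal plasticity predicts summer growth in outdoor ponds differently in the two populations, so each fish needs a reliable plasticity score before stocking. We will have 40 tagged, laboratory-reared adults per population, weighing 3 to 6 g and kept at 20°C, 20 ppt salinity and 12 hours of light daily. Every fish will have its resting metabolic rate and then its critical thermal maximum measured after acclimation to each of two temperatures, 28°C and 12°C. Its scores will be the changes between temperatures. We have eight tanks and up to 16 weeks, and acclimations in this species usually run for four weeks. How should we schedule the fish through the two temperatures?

Should I counterbalance the order, as is customary? That would separate the average temperature effect from time and repeated testing. But the goal here is to relate differences among individuals to their growth, so I need scores that are comparable from fish to fish.

What might the first round leave behind? A critical thermal maximum trial is also a severe heat shock. Acute hardening should fade within four weeks, but a month at 28°C rather than 12°C could leave lasting differences in size, condition or gonadal state. With opposite orders, any second-round shift is added to half the scores and subtracted from the rest. With one order, a shared shift changes neither rankings nor growth slopes, even if its size differs between populations.

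Couldn't I adjust for order statistically? I could remove its average effect, but the two sequences might capture different responses. Fish would also approach stocking from different temperatures, so order could influence both score and growth. That buys an unbiased mean which the main question doesn't need.

Which temperature should come first? I prefer 12°C, because fish should change less in size before the second round, and the hotter trial then follows all metabolic measurements.

How would I schedule it? I would give every fish four weeks at 12°C, up to two for testing, four at 28°C, up to two for testing, and four recovering at 20°C, making 4 + 2 + 4 + 2 + 4 = 16 weeks, with temperature ramps taken from the recovery allowance. Each tank would hold 40 ÷ 8 = 5 fish per population. I would test tanks in the same sequence both times, and report mean plasticity as including any order effect.

I am fairly confident this gives the most comparable scores, although individual differences in carryover could still add noise.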